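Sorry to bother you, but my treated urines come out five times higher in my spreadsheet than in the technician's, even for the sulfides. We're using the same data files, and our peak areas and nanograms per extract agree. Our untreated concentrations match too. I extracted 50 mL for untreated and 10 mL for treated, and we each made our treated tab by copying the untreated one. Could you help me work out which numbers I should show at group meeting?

Your numbers are probably the right ones. The likeliest explanation is that the technician's treated tab still divides by the 50 mL carried over from the untreated tab, while yours divides by the correct 10 mL. That would make yours exactly five times higher for every compound, sulfides included. Since your nanograms per extract agree, the difference has to lie in the conversion to urine concentration.

To confirm it, take one treated sample and divide its nanograms per extract by 10 mL by hand. For example, 100 ng should give 10 ng/mL, whereas the leftover volume would give 2 ng/mL. Then click on that concentration cell in both spreadsheets and read the formula. Even if the volume cell says 10, the formula may contain a typed 50 or still point to the untreated tab. If both really divide by 10, look for an extra factor of five, particularly a correction for the smaller volume in your own sheet. That would count the difference twice and make the technician's values the right ones.

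Show whichever set matches the hand calculation, using the original urine volume before any buffer or reagent was added. Go through it with the technician beforehand so that only one version circulates, and recalculate any treated to untreated ratios and plots. Put both extraction volumes on the slide, because the treated samples will have roughly fivefold higher detection limits if the final extract volumes were the same. For future batches, give each sample row its own urine volume and have every formula refer to it.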